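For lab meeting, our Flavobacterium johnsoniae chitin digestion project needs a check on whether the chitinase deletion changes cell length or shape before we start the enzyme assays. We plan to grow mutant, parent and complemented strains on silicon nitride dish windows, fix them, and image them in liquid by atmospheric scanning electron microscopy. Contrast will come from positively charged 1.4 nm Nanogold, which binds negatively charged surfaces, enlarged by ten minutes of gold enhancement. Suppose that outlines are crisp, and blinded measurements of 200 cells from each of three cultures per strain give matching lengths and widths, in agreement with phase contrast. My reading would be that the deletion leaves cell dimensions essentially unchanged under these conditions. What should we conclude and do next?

My reading depends on the gold outlining the true edge of all three strains. Positively charged Nanogold needs an accessible, negatively charged surface, and I know Gram-negative envelopes generally provide one. Losing a secreted chitinase could conceivably alter that surface, but a labelling failure serious enough to matter should leave faint or broken outlines. These are crisp, so I can let that go.

Could the preparation be hiding a difference? Gold enhancement adds thickness, and fixation can shrink cells. However, an equal coat would preserve any absolute difference between strains, and an unequal one would have to cancel it almost exactly in both length and width. The cells stay in liquid, so drying cannot distort them. Phase contrast also agrees, and it does not depend on gold at all.

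I also wonder whether the window selects which cells I see. This microscope images only material close to the membrane, and I know that F. johnsoniae attaches to surfaces and glides along them. If misshapen mutant cells attached poorly, I might measure a normal-looking subset. But the deletion targets a digestive enzyme, with the adhesion and secretion machinery left in place, and nothing described suggests sparse attachment. A polar effect on neighbouring genes is similarly unsupported, since mutant, parent and complemented strains all match. I would have to invent both a shape defect and a process that neatly removes it, which is too little reason for another experiment.

That leaves sampling. My real replication is three cultures per strain, with 200 blinded measurements making each culture's mean fairly precise. A very small shift could escape me, but filamentation, rounding or any change large enough to complicate the enzyme assays should have shown up. Cells relying on chitin as their only food might behave differently, though my claim is already limited to the conditions tested.

I am confident that the deletion leaves cell dimensions essentially unchanged under these conditions. I will report that at lab meeting, and we will start the enzyme assays as planned.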